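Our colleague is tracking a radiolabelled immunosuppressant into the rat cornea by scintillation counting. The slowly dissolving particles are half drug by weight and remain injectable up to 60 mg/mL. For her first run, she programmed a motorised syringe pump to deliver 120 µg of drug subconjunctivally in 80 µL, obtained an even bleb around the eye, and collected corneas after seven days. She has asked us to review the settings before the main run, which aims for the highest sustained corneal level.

Filling the subconjunctival space is the customary way to maximise tissue contact, but it overlooks contact with the blood vessels and lymphatics that remove drug. With slowly dissolving particles, a compact deposit can give severalfold higher tissue levels at the same dose. Using a pump and a radiolabel does not alter this.

Her main task is to reset the volume. Dividing dose by the product of drug fraction and maximum injectable solids concentration gives 120/(0.5 × 60) = 4 µL. She should fit a microsyringe and count test shots to find how closely she can approach this reproducibly. Particles settle in a stationary barrel, and tubing adds dead space, so the pump display cannot confirm the dose.

She should place the deposit anteriorly for the cornea, reserving posterior placement for retinal work, and log any backflow. An 80 µL group should receive the same amounts of drug and excipients, diluted with saline alone.

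A working expectation for volumes 20- to 100-fold apart is a 3- to 20-fold gain, and the low end is prudent for cornea. For 80% power at two-sided 5% significance, each group needs roughly 1 + 16(s/ln R)² rats. Here R is the fold difference and s is the pilot standard deviation of natural-log concentrations. Assuming R = 3 and s = 0.7 gives eight.

Counting sensitivity must suit the dilute group. Because total radioactivity combines parent drug and metabolites, she needs chromatography to quantify the active species. For any retinal samples, a melanin-binding drug calls for pigmented rats and removal of the choroid and pigment epithelium. Larger eyes would probably give lower levels.

Finally, she should count injection-site tissue soon after dosing and at a late harvest. An initial deficit points to backflow or short dosing, and quicker loss points to clearance. This matters because support for the effect is narrow and its cause unconfirmed. It may not extend to solutions, early peaks, polymer-controlled release or other routes.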